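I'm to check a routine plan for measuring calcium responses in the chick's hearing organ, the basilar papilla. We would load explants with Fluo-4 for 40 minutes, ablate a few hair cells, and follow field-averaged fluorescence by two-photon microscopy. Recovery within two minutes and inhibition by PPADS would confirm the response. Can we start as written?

I notice that we treat everything except the dye as optically constant. Living material can alter its own background, and the instrument books that change to the target. Bacteria do this in coloured wood hydrolysate, lightening the medium so that optical density understates their growth.

My background is wounded epithelium. In mouse cochlea, it can brighten without any indicator, probably through supporting-cell shrinkage. I don't know that chick tissue does, but if so, we would overestimate calcium and perhaps misread the drug effect.

The mouse signal lasts about a minute and falls with PPADS, so it would pass both our tests. I can't use kinetics or pharmacology as proof. Before starting, I'll add dye-free, mock-loaded explants from several chicks, with the same age, position, depth, power, gain and lesion size, with and without PPADS. I'll compare absolute changes, since their dim baselines would inflate ratios. To count as calcium, brightening must follow loaded cells and clearly exceed whatever these ablated, dye-free explants produce.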